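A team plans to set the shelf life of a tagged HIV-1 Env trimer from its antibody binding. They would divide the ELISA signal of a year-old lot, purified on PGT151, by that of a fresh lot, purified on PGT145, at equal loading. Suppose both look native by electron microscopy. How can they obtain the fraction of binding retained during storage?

Within the assay's linear range, write signal as S = L × B × R, for loading L, initial binding B and retained fraction R. Equal loading gives

S(old)/S(fresh) = R × B(old)/B(fresh).

This equals R only if initial binding matches. Yet the purification antibody can shift B, even at remote epitopes on native-looking trimers, in a direction you cannot assume.

To test that, split one fresh harvest between the columns, making R = 1, process identically, and titrate each needed antibody by replicated tag-capture ELISA. For shelf life, hold the column constant by following aliquots of one lot over time.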